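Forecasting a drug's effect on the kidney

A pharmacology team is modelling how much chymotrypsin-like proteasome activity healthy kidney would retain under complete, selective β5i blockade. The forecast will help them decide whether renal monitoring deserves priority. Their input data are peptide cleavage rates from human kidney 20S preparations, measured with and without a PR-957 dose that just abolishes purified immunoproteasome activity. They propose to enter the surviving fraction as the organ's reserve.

That fraction may overstate the reserve. Kidney contains intermediate proteasomes, and the β1–β2–β5i form requires more PR-957 than other β5i-bearing forms. Whatever it retains in the assay looks like β5 activity, yet would disappear under complete β5i blockade.

Remeasure before modelling. Titrate kidney samples and all four purified subtypes from about 10 nM to 10 µM under matched conditions, including β1–β2–β5i verified to be free of β5. Adopt the dose that fully inhibits this intermediate and spares standard proteasome, or else the dose that best separates them.

With I = 1 − treated rate/vehicle rate, calculate f = (I_kidney − I_standard)/(I_reference − I_standard). The reserve is 1 − f. Run the model twice, using β1–β2–β5i as the reference for the smaller reserve and immunoproteasome for the larger. Without the intermediate reference, use the highest dose that spares standard proteasome and treat the reserve as a ceiling.

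The approach is unvalidated in tissue, so check whether β5i immunodepletion lowers the resistant activity. Forecasts about protein degradation need separate validation, because other subunits may contribute.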